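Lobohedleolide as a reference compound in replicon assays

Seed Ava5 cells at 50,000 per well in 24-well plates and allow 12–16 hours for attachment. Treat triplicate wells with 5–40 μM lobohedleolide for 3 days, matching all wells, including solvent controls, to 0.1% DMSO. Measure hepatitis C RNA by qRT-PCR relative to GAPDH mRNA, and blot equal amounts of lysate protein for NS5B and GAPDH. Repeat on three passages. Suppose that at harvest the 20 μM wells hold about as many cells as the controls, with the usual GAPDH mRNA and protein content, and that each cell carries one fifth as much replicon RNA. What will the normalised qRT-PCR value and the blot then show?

The main chemical concern is that lobohedleolide carries an α-methylene lactone, which can react with thiols, and GAPDH has a reactive active-site cysteine. However, you are measuring GAPDH abundance rather than activity, and you specify that its mRNA and protein are unchanged. Any adduct would add only a few hundred daltons and is unlikely to disturb antibody recognition. Binding to serum proteins or plastic could lower the free dose, but that would shift the apparent potency without altering how a fivefold RNA reduction reads out.

The handling could also matter, because replicon levels respond to confluence, and any G418 left in the medium can kill cells that lose the replicon. Either would need to affect treated and control wells differently, and the similar cell numbers argue against a substantial difference. The DMSO is low and matched, and free compound is removed during washing and RNA purification, so it should not inhibit the PCR.

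Finally, NS5B protein could lag behind its RNA. It would have to persist for days to hide the reduction, whereas replicon proteins turn over on a scale of roughly hours to a day and are also diluted by cell division.

You should therefore see a normalised HCV RNA value of about 0.2 relative to the solvent control, or 80% inhibition. With efficient amplification, the HCV Ct will rise by about 2.3 cycles while the GAPDH Ct stays put. The blot should show even GAPDH bands and a clearly weaker NS5B band, roughly a fifth to a third of control, although it need not match the RNA ratio exactly.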